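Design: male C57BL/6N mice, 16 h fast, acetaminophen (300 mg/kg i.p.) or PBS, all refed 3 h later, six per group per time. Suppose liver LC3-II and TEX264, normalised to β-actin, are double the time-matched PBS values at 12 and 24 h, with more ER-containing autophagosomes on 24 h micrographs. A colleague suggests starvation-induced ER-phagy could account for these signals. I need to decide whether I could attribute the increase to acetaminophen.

The obvious reading is that acetaminophen caused the increase. LC3-II and TEX264 are both double their control values at two times, and the micrographs independently show more ER inside autophagosomes.

Could starvation produce this instead? A 16 h fast does induce hepatic autophagy, and TEX264 is a receptor for starvation-induced ER-phagy. To explain a difference between groups, however, starvation would have to differ between them. The PBS mice have the same fast, the same refeeding and the same collection times, so whatever the fast contributes is already in the values against which the doubling is measured. The objection would have force if the comparison were with freely fed mice.

Timing also works against it. The samples are taken 9 and 21 h after food is returned, whereas feeding reactivates hepatic mTORC1 and suppresses fasting-induced autophagy within roughly an hour or two. Injured mice may eat less once food is back, but that would itself be a consequence of the drug. Pair-feeding would matter for a narrower claim that the response is wholly independent of appetite. Starvation also tends to consume TEX264 along with the ER it delivers to lysosomes, so it is a poor explanation for a sustained doubling of that protein.

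The fast does lower hepatic glutathione and make acetaminophen injury stronger and more uniform. That sets the conditions under which the drug acts, and the injection remains the only assigned difference between the groups.

The obvious reading holds. Provided the doubling is clear against the variation among the six mice per group, I can attribute the higher LC3-II and TEX264 and the additional ER-containing autophagosomes to acetaminophen treatment in this fasted and refed model.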